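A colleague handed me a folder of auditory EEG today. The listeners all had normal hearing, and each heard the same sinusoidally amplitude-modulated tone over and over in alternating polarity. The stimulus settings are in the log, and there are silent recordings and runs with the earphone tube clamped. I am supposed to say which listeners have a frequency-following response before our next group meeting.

My first instinct is to look for a carrier peak. But modulation also puts energy one modulation rate above and below the carrier, and following either sideband is still following the tone. Some healthy people show a sideband without a measurable carrier. I would wrongly mark them absent. Switching entirely to a sideband would probably lose more people, so I need to accept either.

Before opening any responses, I will take those three frequencies from the log and strike out mains harmonics. That leaves K targets for everybody.

I will subtract the polarity averages, which preserves these components, and transform an unpadded stretch containing whole cycles of each. My statistic is target power over the mean of M neighboring bins free of hum and other responses. One target passing F(2, 2M) at 0.05/K is enough.

Matched numbers of silent epochs will show how often that rule fires falsely. The clamped runs matter because leakage has sidebands too.

I expect few extra responders, and the evidence on how many is slim, so I will tally sideband-only cases myself.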